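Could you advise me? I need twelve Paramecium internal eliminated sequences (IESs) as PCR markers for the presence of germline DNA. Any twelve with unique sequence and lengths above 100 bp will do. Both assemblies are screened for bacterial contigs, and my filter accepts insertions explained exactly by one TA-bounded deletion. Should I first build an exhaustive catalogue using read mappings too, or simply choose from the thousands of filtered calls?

Sequence from food bacteria would be most people's worry, but you have screened for that. Your filter does impose one shape on every candidate, so it will lose real elements shaped otherwise. Likewise, recording criteria designed for large currents would probably reject many valid recordings from small, fragile cells. In your case, two IESs a few retained bases apart align as one insertion and generally both get discarded. Anyone needing a complete catalogue should test rejects and read-only sites as tandem pairs.

You may well lose such pairs, but that matters only when the answer depends on what was left out. You need any twelve real IESs, and the omissions make the accepted ones no less real. Choose from the filtered calls, design your primers and proceed as usual.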